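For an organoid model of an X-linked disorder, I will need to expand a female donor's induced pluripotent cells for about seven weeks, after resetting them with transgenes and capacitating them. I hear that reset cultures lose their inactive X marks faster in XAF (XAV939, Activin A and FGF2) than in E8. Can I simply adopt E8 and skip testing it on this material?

I can start with E8, but I need to check it before depending on seven weeks of growth. Its advantage is established in chemically reset H9-EOS cells, for at least three weeks by cell scoring and seven by bulk XIST, when expression has vanished in XAF. Both my line and my resetting method differ. E8 is no permanent safeguard either, since conventional cultures in it can become almost completely eroded.

After capacitation I will bank vials and take RNA and coverslips to see whether the marks are there to begin with. Most cells will go into E8, and a small share of the same batch into XAF, with one passaging reagent for both. At weeks three and seven I will compare XIST and H3K27me3 with baseline. I will call a cell eroded when it has lost both the cloud and the domain, and never for XACT alone, which can persist beside them.

I will make the first organoids from early E8 passages with verified marks, and hold off on long expansion until the comparison supports it.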